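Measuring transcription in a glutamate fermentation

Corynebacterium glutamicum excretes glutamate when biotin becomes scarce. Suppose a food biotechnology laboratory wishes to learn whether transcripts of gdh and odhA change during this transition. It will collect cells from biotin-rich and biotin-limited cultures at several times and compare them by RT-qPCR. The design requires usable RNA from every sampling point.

The first choice is how to open the cells. Corynebacterium has a mycolic acid envelope, and it is tempting to assume that a sturdy wall calls for steel beads or a harsh reagent. That assumption fails in the related genera Rhodococcus and Gordonia. There, steel beads of 1–3 mm rarely produce RNA with visible ribosomal bands, and even lysozyme followed by TRIzol LS does not succeed in all strains. Concentrated lysozyme followed by the RNA Solo silica column kit nearly always does produce them. Whether this carries over to Corynebacterium is decided by a small preliminary run.

1. Grow three independent cultures under each biotin condition, and harvest roughly 10 mg of wet cells from each.
2. Resuspend the cells in 100 µL of 40 mg/mL lysozyme. No SDS is added at this stage.
3. Incubate for 1 h at 37 °C.
4. Extract with RNA Solo according to the manufacturer's directions.
5. Measure the yield and compare the 23S and 16S bands on a gel. Look for sufficient RNA and ratios above 1. The customary benchmark is 1.5, and a value under 1 points to degradation without establishing it.

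If the run fails with a different column kit, try RNA Solo. If it fails with cells that clump greasily, wash them in 500 µL of 0.1% Tween 80, then in 500 µL of 0.5% NaCl, and add 10% SDS to the lysis in 10 µL increments until it clears. Any modification calls for a fresh preliminary run.

Experimental extracts still need their own gel checks, DNase treatment and controls omitting reverse transcriptase. Good ribosomal bands do not show that messenger levels stayed constant during digestion, so small expression differences deserve independent confirmation.

Once cells from both biotin conditions pass, the laboratory should adopt the procedure unchanged for the whole time course.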